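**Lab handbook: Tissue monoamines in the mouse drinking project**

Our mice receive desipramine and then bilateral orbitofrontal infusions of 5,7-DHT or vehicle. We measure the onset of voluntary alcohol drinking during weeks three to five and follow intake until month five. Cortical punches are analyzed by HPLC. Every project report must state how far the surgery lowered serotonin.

1. **Book separate lesioned and sham mice for collection at week three, using identical surgery.** Local infusions largely spare raphe neurons, allowing serotonin to return. In rats, an orbitofrontal loss of around 80% can disappear by about three months, whereas medial prefrontal recovery is partial. Month-five punches could therefore miss the whole effect.

2. **Pilot the timing.** The rat evidence is limited and may not transfer to mice. Add a later collection if a claim requires continued depletion.

3. **Size the early groups at 16 × (SD/difference)² + 1 each.** This gives approximately 80% power at two-sided alpha 0.05. Assuming an SD of 30 percentage points and a 60-point loss, book five per group, plus replacements.

4. **Compare raw concentrations with shams, including noradrenaline, dopamine and adjacent cortex.** This checks selectivity. Adjacent cortex makes a poor baseline because its serotonin can rise.

5. **Keep mice with normal final values in the drinking analysis.** They may have recovered. Report early depletion as validation of the procedure, since it cannot confirm individual drinkers' lesions.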